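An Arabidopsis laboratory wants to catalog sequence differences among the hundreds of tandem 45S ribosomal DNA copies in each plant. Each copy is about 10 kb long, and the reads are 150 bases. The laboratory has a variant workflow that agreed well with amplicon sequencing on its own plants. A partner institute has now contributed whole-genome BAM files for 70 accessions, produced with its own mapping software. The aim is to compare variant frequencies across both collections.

A short read cannot identify its copy, so reads are pooled on one unit. Ideally, a variant in k of n copies appears at fraction k/n.

That pool, however, is selected by the genome alignment, which divides reads between the array and similar fragments elsewhere. If it retains V variant and W normal reads, and admits E foreign reads of which X show the variant base, the observed fraction is (V + X)/(V + W + E). Every term depends on the first aligner, its settings and its reference. Realignment to one unit neither retrieves lost reads nor removes look-alikes, so pipeline differences can pass for differences between accessions.

Therefore, group each entire partner BAM by read name, convert it to paired FASTQ, and remap to the whole genome with the laboratory's validated aligner, version, options and reference. Then extract within strict boundaries, keeping multimappers, realign and call. Flag positions where reference copies differ.

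The evidence is limited and comes from human LPA, so check some partner accessions against amplicons.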